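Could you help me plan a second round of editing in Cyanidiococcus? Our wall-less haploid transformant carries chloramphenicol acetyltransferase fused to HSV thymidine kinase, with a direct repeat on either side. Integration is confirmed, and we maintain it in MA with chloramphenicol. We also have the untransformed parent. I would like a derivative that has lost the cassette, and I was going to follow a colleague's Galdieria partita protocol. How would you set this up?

Make one essential change to that protocol: use 5-fluoro-2′-deoxyuridine (5-FdU) in place of ganciclovir. Drugs for HSVtk counterselection do not carry over reliably between these genera, for reasons that remain unknown. Ganciclovir barely holds back Cyanidiococcus expressing your fusion, so the rare cells that excise it would be lost among dividing cells that have not. HSVtk converts 5-FdU into 5-FdUMP, which kills by blocking thymidylate synthase.

1. Obtain 5-FdU, also sold as floxuridine. Read the label carefully, because 5-fluorouracil and 5-fluoroorotic acid are different compounds.

2. Transfer the transformant to acidic liquid MA containing 10 µg/mL 5-FdU, about 41 µM. Leave out chloramphenicol, which would suppress the very cells you want.

3. Set up an untreated transformant culture, along with treated and untreated cultures of the parent. These tell you whether killing depends on the marker.

4. On this first attempt, include twofold dose steps, such as 2.5, 5, 10, 20 and 40 µg/mL. The recommended dose and timing come from a single background, and yours may differ.

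5. Examine everything on day 7. Choose a concentration at which most transformant cells are dead and the parent survives. If all doses merely slow growth, try another HSVtk substrate before giving up on the marker.

6. Return the chosen culture to the incubator, however hopeless it looks. Recombinants start from very small numbers, so expect outgrowth at around day 21.

7. Isolate clones and test each by PCR. Flanking primers should give the shorter product expected after excision, and cassette-specific primers should give none.

8. Confirm that each candidate is sensitive to chloramphenicol again. A mutation in HSVtk can permit survival without excision, and such a clone would be useless for your next transformation.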